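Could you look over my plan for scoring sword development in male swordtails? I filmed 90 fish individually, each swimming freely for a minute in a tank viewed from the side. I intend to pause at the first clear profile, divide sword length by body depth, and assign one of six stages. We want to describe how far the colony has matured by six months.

Keep watching past that first profile. A fish can look broadside while heading slightly away, which shortens the sword on screen without reducing body depth. Your colony would seem less mature than it is.

For each male, compare frames through several turns, find where the sword is squarest to the camera's line of sight, and take both measurements there. Do this even when the first image looks excellent. If any fish offers just one usable frame, give it a broad early or late label and note that it may be understaged.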